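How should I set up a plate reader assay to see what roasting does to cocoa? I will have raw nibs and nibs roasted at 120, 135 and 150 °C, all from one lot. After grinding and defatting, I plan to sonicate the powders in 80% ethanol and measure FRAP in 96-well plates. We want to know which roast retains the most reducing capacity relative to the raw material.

Run the reactions in tubes and use the plate only for reading. Plate protocols normally begin with a clear supernatant, and that choice may affect your answer. Extracts of at least one cloudy fruit juice give lower FRAP values when cleared before the reaction than when filtered after it, and the timing generally counts for more than the choice of filter or centrifuge. Cocoa needs its own check, particularly as a gap that varied with roast would distort your retention figures.

1. Extract all powders at the same ratio of solid to solvent. Keep the particles suspended whenever you dilute or take an aliquot.
2. Divide representative extracts in two, including the raw material and the darkest roast. Assay each portion in triplicate.
3. Mix the first portion, solids included, with FRAP reagent. After the full incubation, filter through 0.22 μm Nylon 66, transfer a fixed volume to the plate and read promptly at 593 nm.
4. Centrifuge the second portion at 4000 rpm for 10 min and filter it through the same membrane type. Then react and read it. Stagger the tubes so that the time from reagent addition to reading is equal for both portions.
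5. Take standards and reagent blanks through each route. Include sample blanks without the colour reagent, since cocoa has colour of its own.
6. Compare the blank-corrected values. If they match, use the more convenient route. If the second portion reads lower, use step 3 for every roast. This comparison reveals an effect of preparation, but cannot certify the larger value as accurate.
7. Divide each roast's value by the raw value obtained in the same way.

If filtering the reacted suspensions proves impractically slow, clarify all samples alike and present the result as the effect of roasting on clarified extracts. With only four materials, plan on tube reactions and final filtration unless your comparison shows that the orders agree.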